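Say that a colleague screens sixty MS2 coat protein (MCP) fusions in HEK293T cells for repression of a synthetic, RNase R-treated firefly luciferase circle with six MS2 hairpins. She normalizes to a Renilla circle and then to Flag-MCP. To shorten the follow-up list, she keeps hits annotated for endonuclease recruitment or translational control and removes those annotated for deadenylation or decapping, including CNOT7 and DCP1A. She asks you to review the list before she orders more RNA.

Put CNOT7 and DCP1A back, and rank all the hits by measured, hairpin-dependent repression. Her filter assumes that a protein whose usual job involves a tail or cap cannot silence a circle. In cultured human cells, however, tethering either of these proteins takes away more than 90% of a synthetic circle's luciferase output. Strong signals from them are expected, and deleting them could remove her best tools.

She should retest the leading hits beside YTHDF2-MCP and Flag-MCP, on circles with and without hairpins. For each target, she should divide firefly/Renilla by the Flag-MCP mean. Any fusion that also depresses raw hairpin-free output needs a lower dose and a toxicity check.

She should not use the CNOT7 D40A mutant to decide whether that hit is real. It lacks catalytic activity but still represses, so a fall with the mutant would be no reason to dismiss CNOT7 as an artifact.

The follow-up order should cover the strongest repressors that need the hairpins, whatever their annotations say.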